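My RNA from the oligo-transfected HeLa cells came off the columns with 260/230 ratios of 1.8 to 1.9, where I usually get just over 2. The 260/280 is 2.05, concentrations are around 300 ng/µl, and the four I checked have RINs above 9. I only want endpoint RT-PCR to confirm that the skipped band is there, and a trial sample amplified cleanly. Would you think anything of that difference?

No, I'd go ahead with the RT-PCR. A 260/230 of 1.8 to 1.9 is fine, your RNA is intact, and the trial sample has already shown that it amplifies. The dip is probably a trace of guanidine salt from the column buffers, and isn't worth losing RNA to a cleanup.

Use your usual input, say 500 ng to 1 µg per 20 µl reverse transcription, and run control-transfected and no-RT samples alongside. If you'd like the ratio back above 2 next time, add an extra wash with the final ethanol-based buffer and a dry spin before eluting.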